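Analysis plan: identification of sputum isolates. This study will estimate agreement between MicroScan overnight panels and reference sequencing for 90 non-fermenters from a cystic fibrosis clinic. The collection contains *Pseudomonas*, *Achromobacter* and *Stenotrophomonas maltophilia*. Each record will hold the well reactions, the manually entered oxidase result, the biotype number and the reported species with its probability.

We will first compare two manufacturers' oxidase products on ten independent, confirmed *S. maltophilia* isolates alongside standard controls. Controls alone miss product-dependent positives in this species, and one positive entry can make MicroScan report another non-fermenter. The product that reads these isolates negative while detecting positive controls will settle disagreements. Suspect positives will be retested with the other product, and biotypes recalculated from unchanged wells. Positives confirmed by both will stand, since some strains are truly positive. Because supporting evidence is thin, we will report our own disagreement rate.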